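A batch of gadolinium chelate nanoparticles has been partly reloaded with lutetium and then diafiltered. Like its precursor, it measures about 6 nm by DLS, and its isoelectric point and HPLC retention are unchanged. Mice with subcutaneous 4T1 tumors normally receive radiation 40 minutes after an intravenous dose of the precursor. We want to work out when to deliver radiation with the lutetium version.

Scattering scales with diameter to the sixth power, so a 4 nm particle contributes 1/64 as much as an 8 nm particle. Losing small particles can therefore shift typical size by 1–2 nm while scarcely changing DLS. Surface-sensitive assays may also stay constant. Yet renal filtration declines sharply across 6–8 nm, so circulation could lengthen.

Taylor dispersion with ICP-MS instead weights particles by metal mass. In a capillary of radius r, flow at mean speed u spreads a plug with dispersion coefficient K = r²u²/(48D). At mean elution time t, temporal variance is σ² = 2Kt/u². Hence D = r²t/(24σ²), and diameter is kT/(3πηD), for thermal energy kT and viscosity η. Apply this to both preparations, separating fragments by Gaussian fitting.

The link from processing to clearance remains hypothetical, so timing requires animals regardless. Measure both preparations at treatment dose, with at least three mice each at 40 minutes, 1, 4 and 24 hours and 7 days. Because metal amplifies radiation wherever it sits, choose a time when it has left blood and nearby tissue but remains abundant in tumor.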